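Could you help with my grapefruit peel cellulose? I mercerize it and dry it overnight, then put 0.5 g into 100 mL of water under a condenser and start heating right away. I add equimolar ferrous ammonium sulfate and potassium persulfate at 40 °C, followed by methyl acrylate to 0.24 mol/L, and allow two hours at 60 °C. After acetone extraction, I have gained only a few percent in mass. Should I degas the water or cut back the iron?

Reswell the fiber before changing either. Drying probably shuts its pores, and reopening them can turn negligible grafting into a near doubling of mass. Stir your 0.5 g slowly in the 100 mL for 24 hours at room temperature, then run your usual reaction in that water, in the hood. Keep the iron equimolar, since less can lower the yield. Degassing is unlikely to help under your condenser. The evidence is limited, so run soaked and unsoaked portions in replicate and compare their percentage gains in dry mass after extraction.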